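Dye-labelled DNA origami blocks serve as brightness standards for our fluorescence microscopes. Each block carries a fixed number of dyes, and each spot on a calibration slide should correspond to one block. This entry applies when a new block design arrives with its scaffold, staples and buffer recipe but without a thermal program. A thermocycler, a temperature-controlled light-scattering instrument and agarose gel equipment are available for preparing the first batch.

Do not default to a multi-day ramp. Folding can finish within hours, and further warmth appears to promote multimers, which would show up as overly bright spots.

1. Load about 20 µL of folding mixture and record static scattering at a wavelength the dyes do not absorb. Intensity rises as scaffolds gain staples.
2. Denature at 65–67 °C, then cool by 1 °C every 30 minutes. Faster scans make folding appear at lower temperatures.
3. List the temperatures giving large increases, even those above 60 °C. The block's complexity does not predict them.
4. Assign 10–30 minutes to steps that level off promptly and about an hour to those still rising, so that folding can finish.
5. Run 67 °C for 15 minutes, then only the listed steps, then cool rapidly to 4 °C. This limits association of completed blocks.
6. Check gel bands and wells, and image extracted monomers, because scattering also responds to clumps. Only a few designs support this procedure, so revisit temperatures and holds if blocks are incomplete.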